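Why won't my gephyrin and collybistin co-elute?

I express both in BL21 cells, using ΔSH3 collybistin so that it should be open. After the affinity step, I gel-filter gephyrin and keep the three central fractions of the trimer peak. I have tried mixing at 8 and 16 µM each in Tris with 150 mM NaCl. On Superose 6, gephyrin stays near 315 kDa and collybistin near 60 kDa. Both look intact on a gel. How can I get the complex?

Best answer: Change which gephyrin fractions you keep, and add lipid. Even without SH3, collybistin does not stay with isolated trimers on a column. Assembly probably requires E-domain dimerization, which trimers suppress. Weak binding may still occur in your tube and fall apart during the run.

1. Repeat the preparative run and save the earlier material around 1.2 MDa as its own pool. It is easily mistaken for junk, but these higher oligomers assemble without lipid. Keep the trimers too.
2. Dissolve dried Folch fraction I brain lipids in buffer with 1% dodecyl maltoside (DDM).
3. Set up each pool with collybistin, with and without lipid, using about 17 µM of each component. Leave the mixtures on ice for 30 minutes, then centrifuge.
4. Run Superose 6 in reducing Tris buffer, pH 7.5, with 150 mM NaCl. Include 0.01% DDM for micelle samples.
5. Compare void peak heights. On gels, divide each protein's void band intensity by its total across the void, free gephyrin and free collybistin fractions.

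Look for the complex in the void, apparently above 5 MDa. Oligomers without lipid and trimers with lipid should give broadly similar amounts, while oligomers with lipid give most.

For defined micelles, use 10 mol% phosphoinositide in POPC, with the phosphoinositide at about 17 µM. With oligomers, expect PI(4,5)P2, PI(3,4)P2 or PI(3,4,5)P3 to roughly double the peak over POPC, and no gain from PI(3)P, PI(4)P or PI(3,5)P2. For trimers, only brain extract is known to work.

Run each protein alone with micelles, since lipid itself shifts collybistin. DDM or POPC alone should not help, and dimerization-deficient gephyrin or isolated E domain should fail even with lipid. Retained receptor-loop binding argues against your oligomers being denatured.

The evidence covers a narrow range of conditions, so repeat with a fresh preparation. Also check that your construct has no Ser325 phosphomimetic, which prevents assembly, and do not infer true mass or stoichiometry from void elution.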